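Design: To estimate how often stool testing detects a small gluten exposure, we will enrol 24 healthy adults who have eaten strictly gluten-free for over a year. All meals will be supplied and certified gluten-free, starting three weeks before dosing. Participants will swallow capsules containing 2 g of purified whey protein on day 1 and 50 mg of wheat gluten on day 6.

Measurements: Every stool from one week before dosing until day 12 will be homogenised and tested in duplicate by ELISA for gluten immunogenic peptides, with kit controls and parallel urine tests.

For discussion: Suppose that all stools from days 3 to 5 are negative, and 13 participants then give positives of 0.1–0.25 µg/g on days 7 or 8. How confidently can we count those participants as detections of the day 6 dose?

Positives on days 7 or 8 fall where we would expect them after a day 6 dose. The proline-rich gluten peptides resist digestion, a little is absorbed and passed in urine, and some reaches the stool over the next day or two. The amounts are plausible too. In 100 to 200 g of stool, our readings would represent 10 to 50 µg of peptide, a small fraction of the 50 mg swallowed.

The whey is an unlikely alternative source. It should be largely digested and absorbed, and its breakdown would not be expected to create gluten epitopes. Any contaminating gluten or cross-reacting material from those capsules should have begun appearing within a few days. To explain these results, it would have to stay out of every stool on days 3 to 5 and then emerge six or seven days after swallowing in 13 people. Slow transit might do that in one person, but hardly in half the group.

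Gluten eaten before enrolment should have cleared during three weeks of supplied meals. Certified food can contain traces, but a steady background should also show up in the baseline week and on days 3 to 5. Private lapses are unlikely to cluster just after dosing. A contaminated shared meal around day 6 could mimic the result, though it would require a coincidence for which we have no evidence.

The concentrations are near the low end of the assay, so an individual borderline result is less secure than the overall pattern. Still, homogenisation limits patchy sampling, duplicates and kit controls address assay error, and each participant's earlier stools show how often noise alone crosses the threshold. Negative urine would not undermine the finding, since the absorbed share of such a small dose could easily be undetectable.

We can be highly confident in attributing this cluster to the day 6 gluten, and should count all 13 as detections under the kit's cutoff. That gives a detection rate of 54%, with a 95% confidence interval of roughly 35 to 72%. We should go ahead as designed.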